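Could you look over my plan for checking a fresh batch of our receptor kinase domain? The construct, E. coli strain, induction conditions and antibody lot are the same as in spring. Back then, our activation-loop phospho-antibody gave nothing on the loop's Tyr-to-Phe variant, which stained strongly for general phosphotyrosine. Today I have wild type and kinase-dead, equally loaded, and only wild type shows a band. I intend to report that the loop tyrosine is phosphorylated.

Go ahead and report it. Two lanes like yours leave the residue open when the antibody might be recognizing other autophosphorylated tyrosines, since a dead kinase loses those too. Your spring variant carried those other phosphates and the antibody ignored them, which establishes specificity for the protein and expression system you are still using.

Quantify as you normally would, dividing the phospho-band by total kinase and treating the dead lane as background. Record the batch as phosphorylated at the loop tyrosine, with the antibody lot and a reference to the earlier blot.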